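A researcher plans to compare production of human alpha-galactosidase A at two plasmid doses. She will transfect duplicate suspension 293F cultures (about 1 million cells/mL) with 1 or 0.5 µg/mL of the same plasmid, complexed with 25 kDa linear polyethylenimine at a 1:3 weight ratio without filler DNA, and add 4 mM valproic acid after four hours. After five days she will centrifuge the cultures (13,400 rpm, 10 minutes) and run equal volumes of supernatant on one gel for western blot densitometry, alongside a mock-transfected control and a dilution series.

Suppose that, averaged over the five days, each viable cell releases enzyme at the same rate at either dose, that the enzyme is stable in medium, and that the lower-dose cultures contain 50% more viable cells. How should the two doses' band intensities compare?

The 0.5 µg/mL band should be about 1.5 times as intense as the 1 µg/mL band, provided both fall within the linear range of the blot.

Because the enzyme is stable, the medium accumulates everything released over the five days. Its final concentration is the release rate per viable cell multiplied by the average viable cell density and the time in culture. Rate and time are the same at both doses, so 50% more viable cells over that period gives 50% more enzyme per millilitre. Loading equal volumes carries that ratio onto the gel.

Halving the plasmid does not halve the signal, because any effect of dose on each cell's output is already included in the stated equal release rates. The higher cell number is also reasonable. At a fixed 1:3 ratio, halving the DNA lowers polyethylenimine from 3 to 1.5 µg/mL, which reduces its toxicity, while both conditions receive the same valproic acid.

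One might wonder whether sampling only the supernatant misleads, since overexpressed alpha-galactosidase A can remain in the endoplasmic reticulum or be routed to lysosomes. To change these bands, however, differing retention would have to change the amount released per cell, and that is given as equal. Whatever stays inside the cells is removed with the pellet and does not affect the predicted ratio.

The mock lane should show little or no signal at the enzyme's position, around 50 kDa, since endogenous secretion is low. After subtracting that background and reading the bands against the dilution series, she should find a low-dose to high-dose ratio near 3:2, with some scatter between duplicates. The lower dose would thus deliver about 50% more secreted enzyme from half as much plasmid.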